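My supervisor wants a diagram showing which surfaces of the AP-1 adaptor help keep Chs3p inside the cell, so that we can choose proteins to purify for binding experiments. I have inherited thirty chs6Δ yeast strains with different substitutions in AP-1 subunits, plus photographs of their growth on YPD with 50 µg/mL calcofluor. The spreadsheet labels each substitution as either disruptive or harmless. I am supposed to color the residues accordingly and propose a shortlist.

My diagram will depend on what "harmless" means. A substitution that loosens retention slightly would restore only some chitin, and such strains can appear completely resistant on these plates. I could end up coloring a real contact surface as irrelevant. Repeating on YPD at 100 µg/mL would not settle it, since trafficking mutants can fail there with no added chitin. I need to rescore on neutral-buffered synthetic complete medium at about 50 µg/mL, where reportedly higher chitin synthesis may expose weak effects.

First, I will sterilize 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL. Once it cools, I will add 100 mL sterile 0.7 M potassium phosphate, pH 7.0, to stop the dye precipitating, and then Fluorescent Brightener 28. Some plates will stay dye-free.

Second, I will test a few plates, because the case for this medium is narrow and strain background may matter. Alongside wild type and chs6Δ, I need chs6Δ apl2Δ for strong restoration, chs6Δ apl6Δ for weak restoration and chs6Δ apl1Δ for nonspecific sensitivity. I will settle on the lowest concentration that reveals the weak control and spares the nonspecific one.

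Third, I will spot all thirty in tenfold series at 30°C and score on days two and three. Reproducible dye-dependent inhibition beyond that of chs6Δ makes a candidate. The old photographs can help distinguish strong from weak ones.

Fourth, I will quantify chitin in candidates and unclear negatives. That means heating 35–50 mg of cells in 6% KOH at 95°C for 90 minutes, washing, and digesting with chitinase for 18 hours at pH 6.0 and 37°C. I will measure N-acetylglucosamine with borate and dimethylaminobenzaldehyde at 570 nm against 0–2 mM standards. Multiplying mM by digest µL and dividing by cell mg gives nmol/mg, which I will normalize to wild type.

Only residues whose substitution raises chitin above chs6Δ in independent experiments get highlighted. Fractionation can then check whether Chs3p reaches the surface in the shortlisted strains.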